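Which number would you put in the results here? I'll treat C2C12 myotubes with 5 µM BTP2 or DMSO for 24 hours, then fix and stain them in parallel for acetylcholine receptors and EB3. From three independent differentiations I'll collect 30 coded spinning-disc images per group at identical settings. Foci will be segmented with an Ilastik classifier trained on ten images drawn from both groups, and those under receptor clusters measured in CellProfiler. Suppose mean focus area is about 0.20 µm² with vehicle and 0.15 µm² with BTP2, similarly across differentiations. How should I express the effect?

Going from 0.20 to 0.15 µm² is a drop of 0.05 µm², or 25% of the vehicle value. Could the classifier have produced that by merging or splitting foci? It will make some mistakes, but to invent this difference it would have to make substantially different ones in the two groups, in all three differentiations. EB3 mainly marks growing microtubule tips, so the foci are much better separated than the network itself. You also have parallel staining, identical settings, coded images and one classifier trained on both groups. Its errors should be largely shared, affecting the absolute areas more than the comparison.

So I'd use the 25%, with the absolute values beside it: "Mean EB3 focus area beneath acetylcholine receptor clusters was about 25% lower after BTP2 treatment (5 µM, 24 h) than with vehicle (0.15 versus 0.20 µm²; three independent differentiations, 30 images per group)." Plot the three pairs of differentiation means and calculate the confidence interval from those.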